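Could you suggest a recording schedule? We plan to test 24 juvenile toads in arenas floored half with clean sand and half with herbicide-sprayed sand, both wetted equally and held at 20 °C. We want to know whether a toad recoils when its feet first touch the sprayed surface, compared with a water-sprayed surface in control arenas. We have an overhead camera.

The obvious worry is that toads will simply follow moisture, but your equal wetting takes care of that.

Your design also resembles tests in which stopping early makes a gradual response look like none. That error requires an outcome that takes time to develop. Overall preference is one, and toads can split their first hour evenly on a product they avoid across a day. Your outcome, though, occurs at the first touch. Wherever the animal rests that night, it has already recoiled or failed to.

Use an ordinary short trial. Acclimatize each toad for 15 minutes on the clean side, then film continuously for up to an hour. Define recoil beforehand, score first contacts blind, and compare the proportions with controls, listing separately any animals that never reach the test surface.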